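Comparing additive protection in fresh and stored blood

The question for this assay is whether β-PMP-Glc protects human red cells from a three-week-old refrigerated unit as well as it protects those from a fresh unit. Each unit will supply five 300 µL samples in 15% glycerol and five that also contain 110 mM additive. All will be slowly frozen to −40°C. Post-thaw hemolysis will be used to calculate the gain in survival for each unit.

A rushed run could suggest that the additive harms both units. Tubes frozen straight after mixing, or after a short spell on ice, retain only about a fifth of their cells. Properly incubated samples typically retain about half, against a third or so for glycerol alone.

1. Let the cell aliquots and solutions reach room temperature, so that refrigerated material does not chill the incubation.
2. Mix, then time ten minutes at room temperature for every tube, controls included. The additive needs 5–10 warm minutes to protect.
3. Offset the start times and alternate between units. Survival declines again with a half-hour wait, so unequal delays could pass for an effect of storage age.
4. Nucleate at −5°C, hold five minutes, ramp at 1°C/min to −40°C and transfer to −80°C, giving both units the same thermal history.
5. Thaw at 37°C and read hemolysis, along with methemoglobin to catch oxidation in unlysed cells.
6. For each unit, subtract mean hemolysis with additive from its own control mean, and compare those two gains.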